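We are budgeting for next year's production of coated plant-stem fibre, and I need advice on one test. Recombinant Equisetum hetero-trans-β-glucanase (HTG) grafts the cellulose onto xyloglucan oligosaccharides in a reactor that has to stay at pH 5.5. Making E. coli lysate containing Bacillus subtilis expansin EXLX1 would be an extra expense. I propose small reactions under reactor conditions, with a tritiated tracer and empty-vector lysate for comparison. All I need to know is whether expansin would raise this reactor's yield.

A hasty report of a flat result might say that the expansin is inactive, which your test cannot show. Good EXLX1 gives little or no stimulation of HTG at pH 5.5, and anyone checking the protein's quality should use 4.5, where the effect is greatest.

Your question concerns a reactor that must remain at 5.5, however. If expansin does nothing at that pH, that is exactly what your budget needs to reflect. Go ahead with the test you propose.

Use your production fibre, and check the pH after all the components have been mixed. Match the two lysates in amount and glycerol content, and give every reaction the same bovine serum albumin to control for general protein effects. Run triplicates with inactive-HTG blanks. After stopping the reactions and washing away free tracer, count the fibre and subtract the blanks. The fractional gain is the expansin value divided by the empty-vector value, minus one.

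Put expansin in the budget only if that gain, measured at pH 5.5, is repeatable and covers its cost.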